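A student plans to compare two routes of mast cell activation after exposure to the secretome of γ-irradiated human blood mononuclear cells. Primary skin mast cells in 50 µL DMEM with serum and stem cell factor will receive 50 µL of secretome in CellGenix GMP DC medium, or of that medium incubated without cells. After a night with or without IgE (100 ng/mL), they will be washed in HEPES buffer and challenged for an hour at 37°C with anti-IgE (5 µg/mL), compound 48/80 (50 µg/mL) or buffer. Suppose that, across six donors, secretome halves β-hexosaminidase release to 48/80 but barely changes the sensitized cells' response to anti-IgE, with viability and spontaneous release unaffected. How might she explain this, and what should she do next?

I first wonder whether CellGenix medium, at half the culture volume, changes responsiveness by diluting serum and stem cell factor or adding its own ingredients. It might, but both arms receive the same proportion, so a shared shift would not explain a twofold difference. Nutrient depletion in the conditioned medium also seems unlikely to do so, given the fresh DMEM and preserved anti-IgE response.

Could secretome proteins simply bind the cationic 48/80? After washing, too little should remain to neutralize much of 50 µg/mL. I take the strong anti-IgE dose more seriously, because a response on its plateau could hide modest inhibition. That limits how absolute the selectivity is, although the cells clearly can still degranulate.

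I would read this as preferential dampening of the MRGPRX2 route, which 48/80 uses in skin mast cells, with FcεRI signalling and granule release largely spared. Reduced surface receptor, desensitization or altered G-protein coupling could each explain it. She should next titrate both stimuli in identically sensitized cells, confirm the effect with substance P, and measure surface MRGPRX2 and calcium flux. Less receptor would suggest downregulation or internalization, whereas normal receptor with weaker calcium signals would point to impaired coupling.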